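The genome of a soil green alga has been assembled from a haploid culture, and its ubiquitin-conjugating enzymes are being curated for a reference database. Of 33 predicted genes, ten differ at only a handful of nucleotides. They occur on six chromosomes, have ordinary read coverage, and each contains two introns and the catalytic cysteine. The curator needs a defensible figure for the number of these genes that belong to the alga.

Begin with what ten matching sequences imply: some piece of DNA has probably been copied, but its size is still unknown. If that piece was just the gene, similarity should stop nearby. If it was a large DNA virus that integrated repeatedly, similarity should continue across the virus, and its other genes should be about equally numerous. Both histories allow introns, a catalytic cysteine and ordinary coverage. Inspecting gene models thus cannot decide between them, whereas identifying and counting the copied piece can.

Its boundaries come first. Check the loci against available virus and repeat libraries, and align their surroundings. If they share a long unknown region, collect its genomic BLASTN hits, make a consensus and lengthen it in rounds until each end gives way to differing flanks. Seek three loci behind every stretch, potentially across hundreds of kilobases. Filtering for virus-like contigs could discard the very region that looks algal.

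Its identity comes next. Predict both spliced and unspliced genes, and look for viral polymerase, capsid and envelope proteins. Use profiles as well as pairwise searches, because homologs may share under 30% of their residues.

Its abundance follows from length. Align the consensus to the assembly, set an identity threshold from the distribution of matches, and count each matched base once. Then copy number = matched length / consensus length. A 200 kb unit would need about 2 Mb of matches to account for ten genes at one apiece. Ten insertions should also leave about twenty junctions with algal DNA, possibly in telomeric repeats.

Agreement is only suggestive, so intersect the matches with all 33 genes. Record those within the virus separately, label doubtful fragments unresolved, and assess the rest as ordinary host candidates. Treat any comparison species likewise. Evidence for this kind of inflation is narrow and old insertions can be hard to rebuild, so let each locus's surroundings decide its label.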